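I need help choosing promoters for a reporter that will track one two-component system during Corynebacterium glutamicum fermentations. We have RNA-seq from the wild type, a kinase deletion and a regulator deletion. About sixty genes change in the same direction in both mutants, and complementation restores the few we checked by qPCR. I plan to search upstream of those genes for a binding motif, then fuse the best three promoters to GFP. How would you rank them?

Before ranking anything, find out which genes still change when both proteins are absent. Your overlap may include side effects of the protein each mutant retains, such as a kinase feeding other regulators or a regulator activated by other phosphate donors. Complementation would reverse those too. They could even dominate the list, giving you a motif and reporter for the wrong pathway. How commonly this happens is unknown, but you can test it here.

1. Construct a markerless, in-frame deletion of both genes, plus a derivative with both restored at near-native expression.
2. Profile these with the wild type and the singles in one replicated batch, under fermentation conditions and with matched vectors.
3. Take candidates from the contrast between the double and the wild type. Exclude the deleted genes, and check neighbours for construction effects.
4. Set aside changes seen only in the singles, treating imprecise estimates in the double as unresolved.
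5. Rank the remaining promoters by effect size and rescue, counting each operon once, and run your motif search on those.

These targets may still be indirect. Confirm that each GFP fusion responds to removing and restoring the pair.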